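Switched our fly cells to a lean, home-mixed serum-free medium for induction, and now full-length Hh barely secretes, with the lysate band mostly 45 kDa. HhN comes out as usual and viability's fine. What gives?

My best bet is that your cells are short of cholesterol. The 45 kDa band is the uncleaved precursor, which needs cholesterol to process itself into the roughly 19 kDa ligand. Fly cells cannot make sterols, so removing serum removed their supply. HhN skips this step, and its normal release shows that general secretion is working.

- Add cholesterol back, using an insect lipid supplement at the recommended strength or water-soluble cholesterol at about 5 to 10 µg/mL. Start at least a day before induction and include it in every medium change. Dose by cholesterol content, since the soluble powder is mostly cyclodextrin.
- Overexpression could also be swamping folding and processing. If you induce with copper, more may be available without serum, so try 100 to 250 µM.
- If cleavage recovers but secretion stays poor, you probably lack the lipoproteins that carry lipidated Hh. Try 1 to 2% serum.

To separate these, compare lean medium alone, with cholesterol, with less inducer and with 10% serum, then blot lysates and media at 24 to 48 hours. A higher ratio of 19 to 45 kDa with cholesterol would confirm sterol shortage. Include a sample of uninduced cells to identify background bands.

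If supplementation fails and you must stay serum-free, use a commercial insect medium containing lipids, or induce with serum and switch only for a short collection. Keep the added cholesterol either way, since even serum may not supply enough for overexpressed Hh.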